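A dab of yeast containing Erwinia bacteria drives fly larvae away if it rests on nutrient agar. On plain agar, the larvae stay put, probably because the bacteria need fresh nutrients before they can make anything repellent.

Retinal cells under red light show a rising nitric oxide signal when their buffer contains pyruvate. Without fuel, there is no detectable change, possibly for want of respiration. In each case, a supposedly neutral background conceals an activity.

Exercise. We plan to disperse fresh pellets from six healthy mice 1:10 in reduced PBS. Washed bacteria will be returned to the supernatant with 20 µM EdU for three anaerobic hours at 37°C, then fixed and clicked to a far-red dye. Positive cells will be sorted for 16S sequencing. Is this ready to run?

Solution. The assay needs living cells to manufacture something in surroundings never checked for nourishment. Poor provisions can pass for inactivity. With supernatant standing in for plain agar or bare buffer, and new DNA for the response, the sort would yield almost nothing.

The plan needs changing. Supernatant this dilute gives essentially no labeling in three hours, probably because it cannot sustain replication. No single rescuing fuel is known here, so mix it 1:1 with reduced BHI broth, which gives labeling similar to pure broth. Include pure-broth and no-EdU controls, and measure the positive fraction before booking the sorter. Describe the sorted cells as able to replicate in this medium, since their activity in the gut remains unmeasured.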